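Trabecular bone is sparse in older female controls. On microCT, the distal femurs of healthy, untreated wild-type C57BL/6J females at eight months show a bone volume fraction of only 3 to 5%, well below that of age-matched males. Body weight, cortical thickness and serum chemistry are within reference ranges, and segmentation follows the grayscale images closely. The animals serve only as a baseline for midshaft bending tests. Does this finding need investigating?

No, this is normal for C57BL/6J females. The strain has low trabecular bone mass, and females begin losing it from the distal femur at around two to three months of age, earlier and more severely than males. A bone volume fraction of 3 to 5% at eight months is what you would expect, and your segmentation, cortical measurements and serum chemistry give no reason to look further.

It also doesn't compromise the bending tests, because the midshaft is cortical bone. Go ahead, comparing animals of the same sex and age. Keep the femurs wrapped in saline-soaked gauze at −20°C, avoid fixation, and test them wet at room temperature with a consistent span and orientation. If your scans include the midshaft, use them to obtain the moment of inertia for estimating material properties.

Should you later want a trabecular endpoint in females this old, use a lumbar vertebra such as L5, which retains considerably more bone.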